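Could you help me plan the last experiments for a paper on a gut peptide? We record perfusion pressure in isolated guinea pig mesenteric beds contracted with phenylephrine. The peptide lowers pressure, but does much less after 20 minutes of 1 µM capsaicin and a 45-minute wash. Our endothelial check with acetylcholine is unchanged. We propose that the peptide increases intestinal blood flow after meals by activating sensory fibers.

Your priority is to find out whether capsaicin also removed endothelial nitric oxide (NO). The calcitonin gene-related peptide (CGRP) it releases can almost eliminate stimulated NO production within an hour. Prostanoids compensate and hyperpolarization persists, so acetylcholine still works. An NO-dependent peptide could therefore give exactly your result. The evidence is limited to one laboratory's male rat mesenteries, so check guinea pigs as follows, with time-matched vehicle controls.

First, isolate NO in companion beds, since high potassium stimulates nerves. Perfuse 10 µM indomethacin for 15 minutes and maintain it. Contract with 70 mM KCl, replacing equimolar sodium, to prevent hyperpolarization. Give 100 nM acetylcholine for one minute, before capsaicin and after your wash. Indomethacin is essential, because prostanoids would otherwise hide the deficit.

Second, give the NO donor SNAP at 300 nM for two minutes. Normal donor relaxation with reduced acetylcholine relaxation locates the deficit in the endothelium. Keep those beds and report the effect.

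Third, test your peptide under phenylephrine with and without 100 µM nitro-L-arginine, applied for at least 45 minutes. Include indomethacin, because NO synthase blockade beyond an hour also recruits prostanoids.

Fourth, with both inhibitors present and tone matched, subtract percentage relaxation after capsaicin from that after vehicle. A remaining difference supports nerves. If none remains, NO loss could explain your finding, although nerves and NO might act in series.

Finally, corroborate without capsaicin. Use the antagonist CGRP(8–37) at 300 nM, or test seven days after applying 10% phenol to the superior mesenteric artery, alongside shams. Phenol also injures sympathetic fibers. Confirm that denervated beds dilate to CGRP but no longer to capsaicin.

Don't rely on a longer wash, since NO synthase expression can fall by three hours. Until these results are in, describe the dilation as capsaicin-sensitive and give both explanations.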